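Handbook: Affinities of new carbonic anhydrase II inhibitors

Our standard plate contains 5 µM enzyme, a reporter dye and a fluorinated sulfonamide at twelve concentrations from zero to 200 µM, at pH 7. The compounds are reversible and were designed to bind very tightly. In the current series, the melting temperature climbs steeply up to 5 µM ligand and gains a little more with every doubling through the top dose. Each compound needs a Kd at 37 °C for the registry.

Fit the whole dosing curve with the ordinary ligand-depletion model.

1. Look at the doses above saturation. Some picomolar binders leave the melting temperature, Tm, flat from one equivalent onward, possibly because they dissociate too slowly during heating. Those curves need a fit anchored at the first saturated point. This series keeps rising, as equilibrium predicts, so retain every dose.

2. Enter the active protein concentration, Pt, because bound ligand is a substantial share of total ligand, Lt, at low doses.

3. Fix the unfolding enthalpy and heat capacity change. Together with the ligand-free Tm, they determine the unfolding constant, Ku, at each temperature.

4. Fit Lt = (Ku − 1)[Kd + Pt/(2Ku)], evaluating both constants at each Tm, in kelvin and molar units. The high doses help because their free ligand concentrations depend little on errors in Pt.

5. Convert Kd to 37 °C with the van 't Hoff equation and a fixed binding enthalpy, since melting probes binding at higher temperatures. Register the result with about twofold uncertainty.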